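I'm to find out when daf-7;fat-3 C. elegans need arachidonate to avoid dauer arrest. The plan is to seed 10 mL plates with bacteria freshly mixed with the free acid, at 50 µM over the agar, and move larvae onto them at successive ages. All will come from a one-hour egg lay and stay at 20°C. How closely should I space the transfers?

Mixed ages would be the standard concern, but the short egg lay covers that. I'm less comfortable that every time point relies on a molecule getting into an enclosed space. If agent and target stay apart, nothing happens, whatever the timing. It reminds me of bacterial DNA escaping cleanup in sputum RNA preparations, probably because the cells holding it never break.

Here the enclosure is the worm. With poor uptake I'd get a flat time course, and might decide that no stage needs arachidonate.

In fact, 50 µM free acid gives no convincing rescue in this strain even when present throughout, whereas methyl arachidonate does, presumably by crossing membranes more readily. I'll switch to the ester, putting 5 µL of 100 mM ethanol stock into each plate's food just before seeding. First I'll compare continuous exposure with ethanol alone at 72 hours, and only once that shows rescue will I set the transfer intervals.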